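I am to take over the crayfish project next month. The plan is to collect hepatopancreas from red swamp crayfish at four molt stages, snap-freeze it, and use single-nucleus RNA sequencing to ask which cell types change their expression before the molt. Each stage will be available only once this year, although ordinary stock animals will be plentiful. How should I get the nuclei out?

A hasty extraction could leave me blaming the crayfish for damage done during preparation. In frozen whiteleg shrimp hepatopancreas, detergent-free mincing gives intact-looking nuclei, while bench experience finds Tween-20 preparations unusable, though enzymes or handling might be responsible. For crayfish, that warrants a check. I'll split frozen tissue from three stock animals, mince and pipette it cold for two minutes with and without 0.03% Tween-20, strain twice, and count intact nuclei per milligram. Detergent stays only if it does at least as well. Since attractive nuclei can still fail, I'll keep spares and check RNA quality and a small sequencing run first.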